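Anyone transfecting three premixed plasmids would assume that they work as a package. Apparently many cells express only part of the set, even though copies enter in abundance. The cause is unknown, and adding DNA doesn't fix lipid delivery. Each plasmid needs its own readout.

I also read that small tracer injections miss the first-born cortical neurons when marking those with descending axons. Treating everything untraced as the other class can flip their apparent birth order. Both methods credit a tool with more cells than it reaches.

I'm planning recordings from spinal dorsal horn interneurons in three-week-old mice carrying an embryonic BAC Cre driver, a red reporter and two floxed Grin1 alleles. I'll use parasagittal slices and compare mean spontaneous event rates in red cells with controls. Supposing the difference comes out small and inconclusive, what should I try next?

That average would rest on deletion in every red cell, and untouched cells make a strong effect look feeble. Red is my one visible plasmid, and receptor loss is the rest of the package. As with the tracer, I'd be assigning a class without testing it, and might wrongly rule the receptors out.

I can only suspect this in spinal cord. In hippocampal neurogliaform cells, though, Htr3A-Cre makes just a quarter null for synaptic NMDA current and leaves half with NMDA/AMPA ratios above 1, without improvement from days 6–11 to 16–21. Nkx2.1-Cre gives almost total loss with that allele, and the difference is unexplained.

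So before trying older mice, I'll calibrate my driver by measuring each cell's ratio. If many reach the matched control range, I'll split at its lower limit and compare low-ratio cells with escapers in the same slices.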